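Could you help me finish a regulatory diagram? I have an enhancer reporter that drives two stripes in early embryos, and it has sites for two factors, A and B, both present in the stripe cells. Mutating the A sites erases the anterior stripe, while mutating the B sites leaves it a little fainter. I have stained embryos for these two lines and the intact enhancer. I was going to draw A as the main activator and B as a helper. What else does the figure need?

It needs a reporter with both sets of sites mutated. A may be preventing B from repressing. In that case, losing A sites lets B silence the stripe, while losing B sites does little because B was already blocked. Depleting A won't settle this, since both explanations predict lost expression.

1. Build the double mutant, even though the A mutant is already blank. Check all mutations against overlapping predicted and footprinted sites.

2. Stain all four lines in one batch and normalize to a co-stained reference. Score each stripe separately. Scaling to each embryo's maximum would hide overall changes.

3. Calculate B's effect twice: B mutant minus wild type, then double mutant minus A mutant.

4. Let that pair decide the diagram. If the first is near zero or slightly negative and the second is clearly positive, infer counter-repression. Draw a bar from B to the enhancer and a bar from A onto that repression, allowing that A might also activate. If both are positive, B is an ordinary repressor opposing activator A. If nothing is rescued, A remains a plausible activator, though it could counter an untested repressor.

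5. Test directness by misexpressing B across part of the stripe with all four reporters. In each embryo, subtract the normalized peak in unexposed cells from that in exposed cells. Compare these differences with control embryos by a rank test, using roughly 10 to 25 per group. Counter-repression predicts repression that appears without A sites and disappears when B sites go too. A response that survives loss of B sites is probably indirect.

A broader rescued stripe may mean you damaged another repressor's site, and your slight dimming may depend on the fragment. The evidence for this arrangement comes from one enhancer, so its frequency and mechanism are unsettled. Attribute any such role to the sequences until you have independently identified the proteins.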